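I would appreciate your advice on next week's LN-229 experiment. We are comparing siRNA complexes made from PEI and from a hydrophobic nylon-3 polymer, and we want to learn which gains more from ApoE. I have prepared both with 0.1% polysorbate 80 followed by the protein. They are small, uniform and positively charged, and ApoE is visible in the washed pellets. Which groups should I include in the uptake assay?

Your main groups need fresh batches that have never contacted polysorbate. That treatment comes from solid particle work and can push both polymers down to background uptake, despite good physical measurements and stronger ApoE bands. You could wrongly conclude that neither benefits from the protein.

Assemble each polyplex for 30 minutes in 10 mM HEPES at pH 7.2, using N/P 7 for PEI. Split it, bring one half to 12.5 µg/mL ApoE, and give the other an equal volume of buffer. Hold both at room temperature for an hour. Include free siRNA as the baseline. If you also test your existing preparations, add a polysorbate-only group.

Expose cells in 24-well plates to 50 pmol labelled siRNA per well for 24 serum-free hours. Add trypan blue before cytometry so that sticky nylon-3 complexes on the surface are not counted.

Compare each coated sample with its own uncoated half. Nylon-3 should improve noticeably and PEI only a little. This pattern is not established across cell lines, so confirm your choice by knockdown.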